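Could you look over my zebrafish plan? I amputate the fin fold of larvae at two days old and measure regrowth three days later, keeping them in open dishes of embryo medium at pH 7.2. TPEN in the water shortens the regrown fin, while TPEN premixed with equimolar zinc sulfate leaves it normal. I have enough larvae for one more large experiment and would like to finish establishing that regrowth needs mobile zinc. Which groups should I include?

Spend those larvae on a direct test of copper, because your results would look the same if regrowth needed that metal.

TPEN binds Cu(II) far more strongly than zinc, with log stability constants of 20.6 and 15.6. Cellular copper is mostly tightly held Cu(I), but oxygen converts TPEN-bound Cu(I) to Cu(II), trapping it and drawing more off its ligands. Assume this can happen in open dishes. Preloaded zinc leaves TPEN slowly and competes for the site, so it blocks copper capture too. You would expect rescue either way.

1. Obtain PSP-2, a membrane-permeant, Cu(I)-selective chelator, and preload a portion with equimolar Cu(I). Bathocuproine disulfonate cannot substitute, because it stays outside cells.
2. Pilot survival and general health over the full three days with TPEN, PSP-2 and the loaded complex. Start TPEN below 1 µM. Doses tolerated by cultured cells for a few hours may not suit larvae.
3. Run four groups together: vehicle, TPEN, PSP-2 and copper-loaded PSP-2. Match the solvent, and use the same concentration for both forms of PSP-2.
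4. Give any spare larvae to extra doses or zinc-loaded TPEN. The latter shows only whether the chelator must be unoccupied.
5. If you can pool enough tissue, measure copper, zinc, manganese and iron by inductively coupled plasma mass spectrometry.

If PSP-2 shortens the fin and copper loading abolishes that effect, copper is implicated. You then cannot assign the TPEN result to zinc, although zinc might still contribute.

If only TPEN works, and you have confirmed that PSP-2 lowered copper, zinc becomes more plausible. TPEN also removes manganese and iron, so follow up with zinc imaging or transporter manipulation.

If a loaded chelator still impairs regrowth, suspect an action unrelated to metal removal.

The oxygen mechanism was established in buffer, so let your own metal measurements tell you what happens in fins.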